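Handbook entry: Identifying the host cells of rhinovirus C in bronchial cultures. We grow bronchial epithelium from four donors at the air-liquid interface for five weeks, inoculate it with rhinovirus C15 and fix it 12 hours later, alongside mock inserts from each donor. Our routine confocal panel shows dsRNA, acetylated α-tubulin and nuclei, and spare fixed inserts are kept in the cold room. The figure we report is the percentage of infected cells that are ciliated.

1. Add FOXJ1 to the panel. By 12 hours, infected ciliated cells can lose apical tubulin while keeping this transcription factor, so scoring tufts misclassifies them as non-ciliated.
2. Set thresholds on each donor's mock, where tufted and untufted cells provide a reference.
3. Take full-depth stacks at steps of 1 µm or less, because each dsRNA signal must be traced to its own nucleus. List untraceable cells separately.
4. Call every FOXJ1-positive cell ciliated. Record tubulin separately as apical, dispersed or absent, since infection alters it.
5. Count unmistakably tufted, FOXJ1-negative cells as ciliated, but flag them, because many would suggest that FOXJ1 is unstable. Cells with neither marker are non-ciliated.
6. For each donor, divide ciliated infected cells by all scorable infected cells. Repeat with tufts alone to see what they miss.
7. Check the effect here, because the evidence is limited and results differ between labs. Immature cells also carry FOXJ1, so look for an excess of tuftless FOXJ1-positive cells among infected cells over neighbors and mocks, which favors damage.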